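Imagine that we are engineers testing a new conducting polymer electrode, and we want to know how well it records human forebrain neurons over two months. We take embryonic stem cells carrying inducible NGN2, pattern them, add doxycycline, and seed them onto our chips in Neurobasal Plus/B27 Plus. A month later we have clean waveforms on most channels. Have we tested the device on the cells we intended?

Each waveform comes from current crossing a nearby membrane during an action potential. Posterior neurons produce those currents too, and we may well have made some. Our cells were still reading regional signals when we seeded them, and Plus at that age pulls them away from the forebrain fate we had set up. Retinoids may be responsible, although that is not established.

So what do we do? We keep the order of six days of patterning followed by two of doxycycline. Then comes the step to write down: we seed in plain Neurobasal with B27 that contains no vitamin A, and we wait seven days before feeding Plus. It is tempting to use the medium that favors activity from the outset, but introducing it a week late still gives vigorous firing and largely spares identity.

Remember that this advice comes from a few iPSC lines. For our embryonic line, we run three sets of wells, with Plus from seeding, from day seven, or omitted. At day fourteen, abundant FOXG1 and TBR1 with little HOXA1 tells us which cultures stayed forebrain.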